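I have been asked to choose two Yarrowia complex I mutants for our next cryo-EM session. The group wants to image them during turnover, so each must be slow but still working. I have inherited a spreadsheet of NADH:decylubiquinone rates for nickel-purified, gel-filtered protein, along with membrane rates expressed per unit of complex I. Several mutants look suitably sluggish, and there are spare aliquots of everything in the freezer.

My choice depends on telling slow from dead, and this spreadsheet cannot do that. Yarrowia's alternative dehydrogenase, NDH2, can survive both columns in varying amounts and supply a dead mutant's entire NADH rate. I could spend the session imaging an enzyme that never turns over.

I will reassay with 200 µM deamino-NADH, which NDH2 essentially cannot oxidize, using 0.5 µg/mL enzyme and 200 µM decylubiquinone, with and without 1 µM piericidin A. Parallel NADH wells will reveal carryover. From A340 minus A380, I get µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme in mg/mL).

My baseline will be inhibited wild type with deamino-NADH. A candidate must clearly exceed it, and either respond to piericidin or prove resistant on titration.

I will also set aside the normalized membrane figures, since a mutant at one-quarter abundance has its background multiplied by four. Content goes in its own column. If fewer than two mutants clear the baseline, I will tell the group before we make grids.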